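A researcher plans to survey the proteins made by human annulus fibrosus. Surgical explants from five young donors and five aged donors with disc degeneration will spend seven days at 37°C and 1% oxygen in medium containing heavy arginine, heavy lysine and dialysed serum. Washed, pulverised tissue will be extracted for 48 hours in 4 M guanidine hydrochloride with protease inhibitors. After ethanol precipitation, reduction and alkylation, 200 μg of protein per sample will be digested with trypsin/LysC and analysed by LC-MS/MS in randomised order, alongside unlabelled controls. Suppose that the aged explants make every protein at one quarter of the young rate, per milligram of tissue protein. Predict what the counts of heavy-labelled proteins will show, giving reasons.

Aged annulus is more heavily cross-linked, so guanidine may extract less of its protein, which could seem to lower heavy identifications regardless of synthesis. However, digesting 200 μg from every sample compensates for lower yield, and randomised runs spread instrument drift across both groups. Cross-linking also mainly traps old, unlabelled matrix, while newly made protein remains comparatively soluble. If anything, this enriches aged extracts for label and narrows the difference, and it would take roughly fourfold enrichment to erase it. Heavy and light versions of a peptide digest and ionise alike, so any general detection problem would also show in the light identifications.

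The aged explants should therefore yield clearly fewer heavy-labelled proteins. Seven days labels only a small fraction of this slowly renewed tissue, leaving many heavy peptides near the detection limit, and a fourfold reduction will push many below it. Strongly synthesised proteins will remain detectable in both groups, so the count need not fall to exactly one quarter. Unlabelled controls should give almost no heavy identifications.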